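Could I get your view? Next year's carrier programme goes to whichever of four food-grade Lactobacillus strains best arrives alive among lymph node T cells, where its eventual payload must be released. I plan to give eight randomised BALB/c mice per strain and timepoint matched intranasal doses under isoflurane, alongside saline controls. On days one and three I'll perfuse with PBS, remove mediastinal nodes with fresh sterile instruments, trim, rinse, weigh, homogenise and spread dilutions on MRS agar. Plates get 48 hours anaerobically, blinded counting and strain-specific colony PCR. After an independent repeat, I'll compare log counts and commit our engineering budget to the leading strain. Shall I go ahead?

A colony on these plates would show that a living bacterium was present in the dissected tissue. Resident lactobacilli could mislead, but saline controls and strain-specific PCR address them. Carryover from blood or heavily dosed airways is reduced by perfusion, fresh instruments, trimming and rinsing. Intranasal dosing under isoflurane should reach the lungs, making mediastinal nodes appropriate, and anaerobic MRS culture suits these organisms.

The larger gap lies between reaching a node and reaching its T cells. Bacteria carried freely in lymph tend to be captured by macrophages in the subcapsular and medullary sinuses, and particles of this size cannot pass along the fine conduits into the T cell zone. Deeper entry generally depends on carriage by migrating cells, particularly dendritic cells, which may also kill their cargo. Strains can differ in surface properties, uptake and intracellular survival, so the proportion reaching that zone alive need not be constant.

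Homogenisation erases these distinctions. A strain surviving abundantly in sinus macrophages could beat one that delivers fewer bacteria overall but more to the right place. Every control would look clean, and the independent repeat would reproduce the same misleading winner. Because the payload must be released among T cells, this bears directly on the investment.

Run the colony counts as a screen, but make the budget conditional on one addition: localise each recoverable strain in sections of intact nodes from parallel mice at both timepoints. Use T cell and sinus markers with a bacterial viability readout, such as an inducible reporter checked against killed bacteria, since ordinary staining also detects dead cells. Record whether the bacteria are free or inside phagocytes, and choose on live arrival in the T cell zone. Sinus trapping is likely, and although it may not reverse the ranking, counts alone cannot exclude that.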